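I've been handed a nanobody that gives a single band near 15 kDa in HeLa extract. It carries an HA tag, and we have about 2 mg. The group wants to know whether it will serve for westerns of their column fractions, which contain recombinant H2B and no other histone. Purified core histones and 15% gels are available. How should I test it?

My first thought is a lane of pure H2B, which means judging a binder against one piece of a natural assembly. That underestimates binding whenever the missing pieces supply contacts or shape. A nanobody can light up an extract band while recognising only H2A–H2B dimers, which probably re-form where the two overlap on the membrane. A blank H2B lane would then mislead anyone trying to name the target.

But my job concerns fractions with no H2A in them. This nanobody may well need a partner, and if so it will fail on those fractions just as it fails on my test lane. The verdict would be correct either way.

I'll run a dilution series of H2B covering the amounts expected in the fractions, with extract as the positive control and a duplicate strip given detection reagents only. If H2B shows clearly across that range, they can use it.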